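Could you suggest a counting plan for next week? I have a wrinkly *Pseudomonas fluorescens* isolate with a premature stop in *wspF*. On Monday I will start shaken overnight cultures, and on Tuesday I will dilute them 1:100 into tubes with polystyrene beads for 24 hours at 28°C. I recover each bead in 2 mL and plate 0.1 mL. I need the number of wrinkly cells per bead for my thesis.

Wednesday's colonies will descend from two rounds of growth, during which any cell that stops overproducing matrix saves resources. Smooth variants, probably carrying suppressors, can spread in that time, and beads do not exclude them. Allow for roughly a fifth to two fifths of colonies being smooth, which would make a simple total too high. That estimate has a narrow basis, so your own plates must decide.

1. On Monday, start at least three cultures, each from a different wrinkly colony.
2. On Tuesday, break up aggregates and plate dilutions of every inoculum as you set up the bead tubes.
3. On Wednesday, vortex the beads and plate dilutions. On both plating days, include the smooth ancestor for reference.
4. Tally smooth and wrinkly colonies separately in both sets. This step matters most.
5. With your volumes, wrinkly colony-forming units per bead = wrinkly colonies × dilution factor × 20.

For every replicate, give that value, the total, and smooth / (smooth + wrinkly) before and after the bead stage. Those two fractions show when smooth cells accumulated.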